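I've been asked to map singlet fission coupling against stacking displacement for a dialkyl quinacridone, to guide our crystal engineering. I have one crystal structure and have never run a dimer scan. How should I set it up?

Start with a rigid scan around the closest π-stacked pair in your crystal. Replace the alkyl chains with methyls and optimise only the hydrogens, since X-ray bonds to hydrogen are too short. Define the long, short and normal axes from the core, then translate one molecule, keeping the crystal's orientation and interplanar spacing, probably about 3.4 to 3.5 Å.

Cover roughly ±7 Å lengthwise and ±3 Å sideways in 0.5 Å steps, which is 377 points before symmetry. Refine interesting regions at 0.25 Å or less, because the coupling can go from a maximum to zero within about an ångström, and repeat them with the spacing changed by ±0.2 Å.

Use a frontier-orbital diabatic model including charge-transfer mediation, with a basis such as cc-pVDZ. Michl and Havlas's program SIMPLE was designed for this sort of search. Run the crystal dimer and one line through it first, then check five to ten points with RAS-2SF. If your neighbours are twisted, scan that angle too.

Plot the coupling magnitude, mark your crystal's position, and overlay a dispersion-corrected interaction energy, since the strongest couplings often occur at repulsive geometries. Aim for broad, accessible maxima, and restore the chains to check for clashes. A chain lying over the neighbour's π core may also alter the coupling, so recompute any such candidate with the chain kept through the contacting atoms.

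Before anyone starts synthesis, check the singlet energy against twice the triplet energy. Fission may be appreciably uphill in quinacridones, which good coupling won't rescue.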